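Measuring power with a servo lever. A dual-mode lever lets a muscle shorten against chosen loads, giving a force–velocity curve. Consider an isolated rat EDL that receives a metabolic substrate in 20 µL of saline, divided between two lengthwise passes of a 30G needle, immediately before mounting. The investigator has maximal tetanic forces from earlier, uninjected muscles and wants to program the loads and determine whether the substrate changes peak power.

Set the loads from each muscle's own maximal force, measured at 100–200 Hz after injection. Despite the needle's slenderness, the passes alone remove roughly 30% of that force, while the saline adds nothing detectable and twitches may seem normal. A load set at 70% of uninjected force could thus barely be lifted.

Judge power against identically injected vehicle muscles, and report absolute specific force as well. Because the 30% estimate is provisional, check it with untreated, needle-only and vehicle muscles handled for equal times. The last two should agree.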